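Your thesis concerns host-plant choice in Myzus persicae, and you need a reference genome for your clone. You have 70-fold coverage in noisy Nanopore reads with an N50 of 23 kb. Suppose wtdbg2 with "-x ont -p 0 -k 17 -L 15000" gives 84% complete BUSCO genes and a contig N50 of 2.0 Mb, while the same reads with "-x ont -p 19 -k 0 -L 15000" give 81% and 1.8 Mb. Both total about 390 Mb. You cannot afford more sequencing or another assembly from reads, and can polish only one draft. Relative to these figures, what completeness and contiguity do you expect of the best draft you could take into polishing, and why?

The 84% and 2.0 Mb draft wins on both measures, but it is only the ceiling if you must use one of the two unchanged. Merging existing contigs with a tool such as quickmerge needs just a whole-genome alignment, with no new sequencing or assembly from reads.

What matters is whether the drafts fail in different places. One used plain 17-mers and the other homopolymer-compressed 19-mers, which respond differently to Nanopore errors and recover different overlaps. Some breaks in one should therefore be spanned by contigs in the other. However, they share an assembler, reads and a 15 kb cutoff, so the longest repeats and poorly covered regions will defeat both. That limits the gain without removing it.

Completeness should move less than contiguity. Both totals are close to the expected size for this aphid, which argues against extensive missing sequence or wholesale retention of both haplotypes. Much of the BUSCO deficit probably comes from indels that disrupt gene prediction, and so may some of the three-point difference. Merging can recover genes split or lost at contig ends, but consensus errors must wait for polishing.

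The main risk is a false join through a repeat, which would inflate N50 and could scramble tandem detoxification or chemoreceptor families relevant to host choice. Long, unique anchors make that less likely, and your reads are long and deep enough to test most junctions.

Merge the drafts, using the 84% assembly as the backbone, and polish the result after checking that reads span the new joins. Expect it to beat both inputs before polishing, with an N50 around 2.5 to 3.5 Mb and roughly 85% complete BUSCOs. I am fairly confident of better contiguity, less sure of the small completeness gain, and the exact figures are estimates.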